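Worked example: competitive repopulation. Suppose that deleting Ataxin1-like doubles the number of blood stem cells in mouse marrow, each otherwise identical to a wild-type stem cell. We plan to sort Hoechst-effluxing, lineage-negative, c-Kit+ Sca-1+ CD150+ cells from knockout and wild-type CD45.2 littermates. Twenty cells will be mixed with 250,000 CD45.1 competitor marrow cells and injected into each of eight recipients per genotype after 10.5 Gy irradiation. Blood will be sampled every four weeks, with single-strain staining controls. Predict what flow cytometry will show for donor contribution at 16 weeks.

I first need to track what happens to the doubling. The knockout marrow contains twice as many stem cells, but sorting and injecting twenty cells per recipient removes that numerical advantage. If the cells are otherwise identical, both groups receive the same repopulating activity.

If this experiment misled me despite clean staining controls, I would look first at the sort. Those controls establish that I can distinguish CD45.1 from CD45.2, but cannot tell me what fraction of the twenty cells were functional stem cells. If the extra knockout stem cells raised the purity of the gate, I could mistake that for greater potency. However, a twofold difference would require a major change in the gate's composition. This is already a stringent selection, and nothing given suggests that stem cells expand relative to the closely related cells within it. Hoechst toxicity and sorting losses should affect both genotypes equally.

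I would next look at surviving host cells, which would be counted as donor cells if the recipients were CD45.2. The recipient allotype is not stated, but the standard choice of CD45.1 avoids this. After 10.5 Gy, the residual contribution should in any case be modest and concentrated in T cells.

For scale, 250,000 competitor cells contain roughly 10 to 25 long-term repopulating cells. If about a quarter to a half of the twenty sorted cells engraft durably, they supply five to ten, giving a donor share of roughly 15 to 50%. So few founding cells will produce considerable scatter between mice.

At 16 weeks, I expect similar CD45.2 contributions from knockout and wild-type donors, probably a few tens of percent, with comparable myeloid, B-cell and T-cell reconstitution. That is fully consistent with a doubled stem cell pool, which would be revealed by transplanting equal numbers of unfractionated marrow cells or by limiting dilution of whole marrow.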